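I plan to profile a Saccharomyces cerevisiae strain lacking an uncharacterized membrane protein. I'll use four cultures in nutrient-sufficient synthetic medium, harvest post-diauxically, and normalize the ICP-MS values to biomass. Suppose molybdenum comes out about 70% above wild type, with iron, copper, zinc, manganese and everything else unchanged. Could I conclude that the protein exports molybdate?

Best answer: You would be assigning the fault to whichever reading moves, in a system that controls some readings much more tightly than others. When the affected quantity is defended, the largest change can turn up in a bystander.

Yeast needs iron and has no use for molybdenum, and it may buffer the first while letting the second wander. You could thus name a molybdate exporter when you really have an iron mutant.

In fact, your imagined profile is one that FET3 or FTR1 deletions can give. Losing CTR1, which imports the copper that iron uptake requires, can double Mo without significantly lowering copper. Why Mo rises is unknown. The Mo-only pattern is thinly documented, and elsewhere uptake-impaired strains show reduced iron or copper, so either decrease would be informative, but their absence clears nothing.

Make iron deficiency your first hypothesis and mitochondrial dysfunction your second. Normal potassium and manganese don't exclude the latter, since some mitochondrial mutants raise Mo alone. With a FET3 deletion alongside, measure growth under iron chelation and induction of the iron regulon. See whether extra iron or copper restores growth and brings Mo down, test growth on glycerol with and without each supplement, and record spent-medium pH. Pursue molybdate transport only after those tests.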